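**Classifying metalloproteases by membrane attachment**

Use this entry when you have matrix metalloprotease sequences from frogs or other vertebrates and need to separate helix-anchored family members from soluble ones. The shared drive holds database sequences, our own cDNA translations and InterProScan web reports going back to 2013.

Most people first search the reports for helices and call everything else soluble. However, around 2013 the website could silently omit helices for exact UniProt matches, reportedly because of licensing.

1. Mark negatives from possible matches "undetermined", because the predictor may never have run.
2. **Run TMHMM and SignalP directly on the originals.** This matters most, as it guarantees a calculation.
3. If using only InterProScan, disable lookup and check that the predictors are installed. Otherwise, break the match with one conservative substitution away from ends, hydrophobic segments and catalytic motifs. Record it, and use that copy for nothing else.
4. Submit a known UniProt membrane protein both edited and untouched, because evidence is sparse and versions differ. Helices in just the edited copy confirm the fault.
5. Verify termini against homologs and transcripts, because truncation also removes anchors.
6. Read helix positions, since N-terminal hits may be signal peptides, while C-terminal hits past the catalytic domain support anchoring.
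7. Reserve "predicted soluble" for complete sequences in which a confirmed run found no anchor.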